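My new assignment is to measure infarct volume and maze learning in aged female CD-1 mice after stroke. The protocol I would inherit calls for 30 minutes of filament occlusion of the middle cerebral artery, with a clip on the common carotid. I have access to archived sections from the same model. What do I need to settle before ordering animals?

The clip concerns me. In young male C57BL/6 mice occluded for an hour, carotid closure can add posterior cerebral artery infarcts, roughly doubling affected lesions. Labs' results differ, and for my mice it's only a risk, but hippocampal injury would complicate maze scores. I'll have about 20 archived brains scored blind for hippocampal and thalamic infarcts. If there are none, I'll continue and monitor. Otherwise I'll pilot an open carotid, a 1.5 mm coating and a temporary pterygopalatine tie, switching only if those infarcts decline while cortical flow still falls over 80%.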